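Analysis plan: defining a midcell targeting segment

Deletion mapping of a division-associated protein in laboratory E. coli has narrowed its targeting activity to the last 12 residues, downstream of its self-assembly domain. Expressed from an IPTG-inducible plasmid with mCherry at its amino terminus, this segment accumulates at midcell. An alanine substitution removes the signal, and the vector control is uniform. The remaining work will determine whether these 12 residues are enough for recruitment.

The deciding variable will be the tag's ability to pair. Although nominally monomeric, mCherry may associate enough to stand in for the self-assembly domain. The alanine mutant and vector cannot reveal this, because both lack a functional binding segment. Support for this effect is limited, and we will treat the dimerization requirement as unresolved until it is tested.

We will replace mCherry with each of three superfolder GFPs, leaving the linker untouched. V206R provides the monomer, while V206A and N149Y provide independent routes to a dimer. Each unfused tag must be diffuse, and the full-length protein must localize with V206R. Induction will be tuned to give similar amounts of undegraded fusion. For three cultures per strain, we will examine roughly 100 fluorescent cells each and calculate the percentage with midcell signal.

We will conclude that the segment works without an added dimerizer only if V206R supports recruitment. If just V206A and N149Y do, we will describe it as sufficient when dimerized. If all three fail, we will record an unexplained dependence on mCherry. None of these outcomes establishes the native protein's oligomeric state.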